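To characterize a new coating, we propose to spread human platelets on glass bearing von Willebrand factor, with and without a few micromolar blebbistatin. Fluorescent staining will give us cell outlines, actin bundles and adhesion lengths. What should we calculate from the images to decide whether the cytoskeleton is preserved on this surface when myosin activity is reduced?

An outline records extent, whereas fluorescence reflects how much labelled protein lies inside. Summing intensity I across a bundle of width w therefore gives a packing measure, P = ΣI/w, which can fall with the outline unchanged. Likewise, an adhesion's length leaves its internal clustering undetermined.

In human platelets on fibrinogen, mild myosin inhibition lowers P, dims myosin clusters and loosens vinculin clusters despite normal shape. Your coating is an open question, so allow for the same.

Stain vehicle and treated groups together, including 3 μM blebbistatin. Measure P and median myosin cluster intensity by τSTED, and vinculin cluster area and density by STORM. Accept matching groups as preserved only if that 3 μM control lowers P.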